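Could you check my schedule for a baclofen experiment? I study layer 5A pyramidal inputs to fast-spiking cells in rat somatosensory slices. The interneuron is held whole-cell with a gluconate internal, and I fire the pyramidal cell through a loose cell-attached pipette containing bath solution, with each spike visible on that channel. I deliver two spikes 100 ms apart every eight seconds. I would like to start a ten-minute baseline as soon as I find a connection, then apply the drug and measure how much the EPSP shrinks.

Each response in these recordings arises when a spike in an intact pyramidal cell releases glutamate onto an interneuron, whose voltage you measure through a whole-cell pipette. Only the interneuron exchanges its contents with a pipette.

An immediate baseline causes trouble at this connection when the pyramidal cell is also held whole-cell. Presynaptic dialysis then appears to raise release probability, even without added chelator, and EPSPs nearly double over 20–30 minutes. Your loose cell-attached pipette leaves the presynaptic membrane unbroken, so that cause is absent. You have no need for a half-hour wait or for experiments that replace each partner. Go ahead with your schedule.

1. Once the interneuron recording has settled, confirm its fast-spiking pattern and note its resting potential and access resistance.

2. Collect your ten-minute baseline, which gives 75 sweeps. Plot first EPSP amplitudes in five-sweep bins and confirm that they are flat, as you would before any drug.

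3. Check that each stimulus produced exactly one presynaptic spike. Exclude sweeps with missed spikes, which would otherwise be counted as release failures. Keep true release failures in the averages.

4. Apply baclofen, allow the bath to exchange and the response to settle, and collect another 75 sweeps at the same membrane potential. Then wash and look for recovery.

5. Discard recordings in which the interneuron's access resistance changes by more than 15%.

6. For each connection, calculate percentage inhibition as 100 × (1 − mean drug EPSP1/mean baseline EPSP1). For both periods, also calculate the failure fraction and the paired-pulse ratio, which is mean EPSP2 divided by mean EPSP1.

7. Summarise the changes across connections with a paired comparison, alongside your usual vehicle controls.

A reversible fall in amplitude can be read as inhibition by baclofen. If failures and the paired-pulse ratio rise with it, that supports reduced release.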